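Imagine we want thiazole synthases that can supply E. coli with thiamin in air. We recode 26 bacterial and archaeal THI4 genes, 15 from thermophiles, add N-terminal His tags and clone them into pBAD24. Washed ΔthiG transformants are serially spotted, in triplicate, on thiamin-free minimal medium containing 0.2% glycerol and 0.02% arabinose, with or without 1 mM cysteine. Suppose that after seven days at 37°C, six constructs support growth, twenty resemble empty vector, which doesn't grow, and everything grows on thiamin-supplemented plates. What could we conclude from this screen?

It helps to compare how much thiazole a cell needs with how much enzyme it might make. As rough estimates, E. coli needs several thousand to a few tens of thousands of thiamin molecules per new cell, while a well-expressed protein at 1–5% of cell protein provides 30,000–150,000 copies. A single turnover per subunit could therefore suffice. Carried-over thiamin could support a few divisions, but your washed empty-vector control shows that it does not explain the positives.

The same arithmetic makes expression a serious concern for the negatives. An enzyme that turns over only once or a few times would fail at a few hundred soluble copies per cell, even with perfectly sound chemistry. Such a shortfall is quite plausible for some of 26 foreign proteins. Recoding helps translation but does not ensure folding, and the tag could disturb assembly of the octamer. Growth with thiamin shows only that the constructs are not badly toxic. In addition, the 15 thermophile enzymes may be working tens of degrees below their optimum, which could cost roughly tenfold or more in rate. Seven days helps slow growers, but cannot be assumed to cover both deficits.

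Oxygen also runs out within dense bacterial growth, over roughly tens of micrometres, so a heavy spot could shelter an oxygen-sensitive enzyme. Isolated colonies at high dilution are stronger evidence, because they must start growing fully exposed to air.

You can conclude that six constructs supply enough thiazole for growth on aerobic plates, under whichever cysteine conditions they grew, although this does not establish multiple turnover. The other twenty failed in this format, but you cannot call them inactive or oxygen-sensitive, and some probably lack sufficient soluble protein. Run anti-His blots on soluble and pellet fractions before interpreting them, retest the soluble ones anaerobically with suitable growth conditions, and confirm the six in well-aerated liquid culture.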